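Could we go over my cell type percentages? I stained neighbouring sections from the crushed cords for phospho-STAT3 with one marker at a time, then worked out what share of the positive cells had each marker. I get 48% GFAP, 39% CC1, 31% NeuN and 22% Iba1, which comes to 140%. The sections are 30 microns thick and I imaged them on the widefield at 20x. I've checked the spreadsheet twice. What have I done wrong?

Your arithmetic is probably fine, and the likeliest problem is false colocalisation. Widefield imaging through 30 microns superimposes cells, so a phospho-STAT3 nucleus gets credited to a marker lying above or below it. GFAP and Iba1 processes are especially easy to misassign. Separate sections needn't total exactly 100%, but 140% suggests systematic overcounting.

Marker overlap may add to this, since CC1 can label reactive astrocytes, and anti-mouse secondaries can detect leaked IgG in damaged cells. An injured section without primary checks the latter. CC1 can also label grey matter neurons near a fresh contusion. Whether crush does the same is uncertain, but those cells would count under both CC1 and NeuN. Also make sure your fields match in lesion distance and grey versus white matter.

The quickest test is to reimage your existing slides on a confocal at 40x or 63x, with steps of 1 micron or less. Score the same nuclei in both sets of images, accepting a cell only when the marker fills or closely surrounds its nucleus over several consecutive planes. If the total drops to around 100% or below, you have your answer. Without a confocal, try 10 micron sections at 40x.

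If it stays high, costain CC1 with GFAP and with NeuN in injured sections to measure their overlap, or switch to nuclear markers, which are much easier to match to phospho-STAT3: Sox9 for astrocytes, Sox10 for the oligodendrocyte lineage and PU.1 for microglia and macrophages, keeping NeuN. Don't rescale to 100%, because the error won't be equal across markers.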